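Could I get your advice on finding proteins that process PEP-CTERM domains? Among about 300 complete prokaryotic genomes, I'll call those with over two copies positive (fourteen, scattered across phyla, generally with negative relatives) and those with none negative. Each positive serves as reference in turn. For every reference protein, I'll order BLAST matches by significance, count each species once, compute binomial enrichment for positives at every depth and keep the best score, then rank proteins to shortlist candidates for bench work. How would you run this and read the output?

With fourteen positives among about 300 genomes, the background rate is roughly 0.05, so ten positives in the first ten species would score around 10⁻¹³. Picking the best depth across thousands of proteins inflates significance, but even a million comparisons per reference wouldn't explain that. Could shared ancestry do it? Your positives span phyla and have negative relatives, so ordinary conserved proteins should meet negatives early and score poorly. Varying the depth also lets a dedicated subfamily stand out within a widespread family.

I'd therefore run it as planned, leaving out genomes with one or two copies, discounting the self-hit and using shuffled labels to gauge background. Then I'd group the top proteins into families, favouring those that recur across references and cover most positives with few negatives. PEP-CTERM proteins themselves can be set aside as substrates.

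Read the remaining families as candidate partners in the system, and take to the bench first any membrane protein with conserved potential catalytic residues whose gene lies near PEP-CTERM genes or other top hits.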